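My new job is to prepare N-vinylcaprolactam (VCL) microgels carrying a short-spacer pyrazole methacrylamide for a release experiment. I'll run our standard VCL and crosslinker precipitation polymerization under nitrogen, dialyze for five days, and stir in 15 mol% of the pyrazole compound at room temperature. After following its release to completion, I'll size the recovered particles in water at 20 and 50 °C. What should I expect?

Oxygen could stall the synthesis, but working under nitrogen covers that.

The ingredient list pairs a quick-reacting monomer with a sluggish one, and such pairs can yield a product containing only the first. With this very combination at 15 mol%, batch polymerization can give unresponsive spheres almost free of VCL, probably because the early chains are too hydrophobic.

For that to happen, though, the methacrylamide has to be there while chains are growing. Mine arrives after the network is finished and the initiator has been dialyzed away. It's only a guest, and it can't exclude VCL that is already covalently built in.

Once it has left, I should have ordinary poly(VCL) microgels, swollen at 20 °C and clearly smaller at 50 °C, with the collapse near 32 °C. I'll follow the standard recipe and size them as planned.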